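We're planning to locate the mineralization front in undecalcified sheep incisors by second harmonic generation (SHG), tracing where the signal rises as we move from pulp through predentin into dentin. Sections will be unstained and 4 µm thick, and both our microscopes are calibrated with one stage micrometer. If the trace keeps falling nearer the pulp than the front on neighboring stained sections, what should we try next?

A scale mismatch would be most people's guess, but your shared calibration answers that. Consider instead that you're inferring where one component starts from the glow of another. If the glowing component is laid down first, its edge will run ahead of the boundary you want.

Predentin contains collagen before it gains mineral, so you may be counting it as dentin. In thin undecalcified lamellar bone, deep unmineralized osteoid is actually brighter than mature tissue, despite far fewer fibrils, possibly because mineral attenuates SHG. Predentin is built differently, so the same ordering is only a suspicion.

Test whether your bright tissue is unmineralized. Capture predentin and dentin in one frame, setting the gain on whichever is brighter, then image that identical section by backscattered electrons. Register on internal features such as distinctive tubules, since the unmineralized border may not show. If the suspicion holds, a bright band should lie on the pulp side of the mineral. Either way, draw your front from the mineral map.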